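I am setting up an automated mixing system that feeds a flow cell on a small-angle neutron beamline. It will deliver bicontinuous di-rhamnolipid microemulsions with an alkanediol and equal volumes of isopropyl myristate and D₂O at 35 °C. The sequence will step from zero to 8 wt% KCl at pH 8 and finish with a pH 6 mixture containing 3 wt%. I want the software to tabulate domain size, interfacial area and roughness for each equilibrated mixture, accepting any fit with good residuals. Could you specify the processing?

Change the acceptance rule first, because good residuals do not show that the roughness and area describe the real film. For di-rhamnolipid in this mixture, well-fitted tails give a roughness t no more than about half that usual for ethoxylates, and an area per volume S/V some 10–50% higher than the domain size conventionally implies. Your software would pass those numbers without comment. Have it do the following.

First, fit the correlation peak by itself with the Teubner–Strey model. Store the period d, the domain size d/2 and the correlation length ξ as the primary results. Correct for multiple scattering in strongly scattering mixtures, particularly the salt-free one, or ξ will be too low.

Second, subtract the background and fit the high-q points to the Porod expression I = Kq⁻⁴exp(−q²t²). Compute the invariant Q = ∫q²I dq and then S/V = πφ(1−φ)K/Q. The oil fraction of the oil-plus-water volume, φ, is 0.5 throughout your run.

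Third, save a plot of q⁴exp(q²t²)I against q for someone to inspect. In the salt-free pH 8 mixture, a broad shoulder takes the place of the Porod region. Its origin is unknown, and it survives correction for multiple scattering. Your salted pH 8 mixtures will retain traces of it at the highest q. The last mixture will show a plateau, but its t will still be low and its S/V somewhat high, so give it no exemption.

Fourth, print 14φ(1−φ)/d beside each S/V and flag any excess beyond the combined fit and background uncertainty. The flag records a disagreement with a rough, ethoxylate-based estimate and does not identify the correct area, so the program should not rescale anything.

Finally, head the two columns "apparent t" and "apparent S/V", and leave them blank whenever a shoulder spans the high-q region. Describe the effect of salt from the d and ξ columns.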